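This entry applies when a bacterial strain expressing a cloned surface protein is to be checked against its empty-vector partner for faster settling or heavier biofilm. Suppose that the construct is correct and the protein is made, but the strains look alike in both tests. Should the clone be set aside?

Keep the clone and compare pellet dispersal. In at least one Photobacterium damselae strain, two adhesins each delay dispersal without measurably affecting settling or biofilm, and other proteins could be overlooked in the same way.

Match the cultures for OD600 and volume, centrifuge them, and put the tubes on a roller with pellets and supernatant undisturbed. Sample the liquid's OD600 over 120 minutes. Afterward, mix thoroughly and check that total densities agree. If they do, and the expressing pellet repeatedly releases cells later, log the phenotype as resistance to dispersal and continue with the clone.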